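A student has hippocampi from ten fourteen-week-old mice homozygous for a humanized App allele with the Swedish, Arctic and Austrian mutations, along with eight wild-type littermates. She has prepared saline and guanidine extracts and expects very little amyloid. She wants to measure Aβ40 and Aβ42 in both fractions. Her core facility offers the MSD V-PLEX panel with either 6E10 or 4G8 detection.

**1. Arctic alters the 4G8 epitope. Does that settle her choice?**

No. An altered epitope may still bind, and an assay's sensitivity also reflects its background and which peptide forms it sees. Limited to one kit, she should take 4G8, which is reported to be more sensitive in such brains and also recognizes her controls' mouse Aβ. Support for that ranking is thin, and the margin is unknown.

**2. How can she find out for herself?**

She should split pooled knock-in extracts between both kits and dilute serially, beginning with undiluted saline extract and 1:20 guanidine extract, with guanidine matched in the standards. For each peptide, the better kit stays quantifiable at the greater dilution while retaining linearity and spike recovery. Synthetic peptide alone cannot reveal performance in tissue.

**3. If 4G8 shows less Aβ40 in the knock-ins, do they make less?**

They may, but weaker binding would look the same. Comparing genotypes requires calibration with synthetic Arctic and mouse peptides. She should also report Aβ42/Aβ40, in which a detection factor shared by both peptides cancels.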